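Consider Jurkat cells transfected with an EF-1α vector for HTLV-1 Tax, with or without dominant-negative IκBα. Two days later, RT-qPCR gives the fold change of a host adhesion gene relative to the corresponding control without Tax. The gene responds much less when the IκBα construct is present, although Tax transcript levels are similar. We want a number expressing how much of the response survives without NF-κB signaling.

Write the fold change as F = 1 + r × g(T). Here T is Tax protein, g(T) is the rise above baseline that it causes in uninhibited cells, and r is the fraction retained under blockade.

Comparing blocked cells directly with controls gives:

(F_blocked − 1)/(F_control − 1) = r × g(T_blocked)/g(T_control).

This isolates r only if the last ratio equals one. However, NF-κB stabilizes Tax in T cells, so T can fall while its mRNA holds steady. IKK2 inhibitors and NF-κB-defective mutants introduce the same factor, so agreement with them cannot cancel it.

To cancel it, evaluate both terms at the same T. Titrate wild-type plasmid in uninhibited cells at constant total DNA, measuring F and, by linear-range immunoblot, T in every culture, including the blocked ones. Interpolate F_expected at T_blocked. Then:

r = (F_blocked − 1)/(F_expected − 1).

When r approaches one, Tax loss suffices as an explanation. Much smaller values support an additional NF-κB role. The estimate fails as F_expected approaches one. Simply dividing by T would assume that g is proportional to T, which it need not be.

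This procedure is unvalidated and depletion varies between laboratories, so first check whether your T falls.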